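To learn whether a fly needs a gene, geneticists often suppress its RNA and, separately, cut its DNA in body cells. Both treatments can sicken the animals even when inherited mutants are healthy. The agreement possibly arises because different side effects all register as the same poor health.

Microbiologists seeking a bacterium's genus can be similarly misled when several tree-building programs concur. If the reference sequences were slightly misaligned, each program works from the same mistake. In either field, confirmation is worth less when the tests have a common point of failure.

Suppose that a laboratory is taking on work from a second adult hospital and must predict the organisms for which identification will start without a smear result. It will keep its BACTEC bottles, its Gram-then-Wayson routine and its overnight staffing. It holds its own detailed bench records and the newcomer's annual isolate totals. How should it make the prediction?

The cases of interest are joint failures of related methods, and these tend to collect wherever both methods are weak. The stains stand in for the tree programs, and the sampled broth for their alignment, although the link is one of logic. Yeasts often elude both smears, conceivably through sparseness or clumping, so simply scaling the annual totals would undercount them.

Evidence from one centre suggests expecting about half of the doubly missed isolates to be yeasts, predominantly Candida albicans. Prevalence must therefore be weighted by miss rate. From at least a year of records, the laboratory should calculate each group's fraction missed on Gram and its fraction missed on both stains. It should multiply the second fraction by the group's prevalence at the new hospital, and rescale the results to total 100%.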